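A hasty reader would call every dim fungal spore in an airway culture "swallowed", since the wall dye used cannot enter host cells. Yet spores outside also stain weakly, probably because the cells halt their germination and leave less wall to stain. Uptake is greatly overestimated.

Microglia, the brain's immune cells, are commonly collected by their surface protein CD11b. When they develop without the actin regulator Arp2/3, some lose much of that protein, for unknown reasons. Routine sorting can then discard the most altered cells.

The shared pattern is that the condition under study changes how well things can be labelled.

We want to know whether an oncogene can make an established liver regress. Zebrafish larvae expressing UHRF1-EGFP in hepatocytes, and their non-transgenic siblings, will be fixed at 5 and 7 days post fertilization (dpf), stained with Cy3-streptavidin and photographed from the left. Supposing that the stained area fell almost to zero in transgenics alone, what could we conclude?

Again, a missing signal is being given one meaning, although an object that changes state can go dim without going anywhere.

| Object | Label needs | Altered by | Tempting reading |
|---|---|---|---|
| Spore | Wall material | Airway cells | Engulfed |
| Microglial cell | CD11b | Arp2/3 loss | Not microglia |
| Liver | Its own biotin | UHRF1 | Regressed |

Regression would not follow. These transgenic livers lose streptavidin staining between 5 and 7 dpf while remaining visible by EGFP, probably because hepatocyte functions lapse. Siblings still stain, so identical processing gives unequal measurements.

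To test for regression, first outline the same 5 dpf transgenic lobes separately in each channel. If the areas agree, use EGFP for transgenics and Cy3 for siblings throughout, and confirm some older outlines anatomically, since the transgene could also be silenced. If they disagree, measure histological sections. Record the lost staining as a phenotype separate from size.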